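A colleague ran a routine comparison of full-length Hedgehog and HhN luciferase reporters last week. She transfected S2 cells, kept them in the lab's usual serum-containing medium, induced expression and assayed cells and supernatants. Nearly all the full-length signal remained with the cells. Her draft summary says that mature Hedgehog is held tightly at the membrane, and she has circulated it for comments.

That conclusion risks counting uncleaved precursor as anchored protein. Overexpressed Hedgehog can need more cholesterol for self-cleavage than serum delivers, and S2 cells synthesize none, leaving precursor in the endoplasmic reticulum. She should repeat both transfections, adding 1× water-dispersible cholesterol for five days before induction and in every subsequent medium change. Lysate blots should accompany the secretion ratios, with unsupplemented cultures for comparison. If full-length cleavage and secretion increase while HhN secretion does not, part of her apparent retention came from too little cholesterol modification.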